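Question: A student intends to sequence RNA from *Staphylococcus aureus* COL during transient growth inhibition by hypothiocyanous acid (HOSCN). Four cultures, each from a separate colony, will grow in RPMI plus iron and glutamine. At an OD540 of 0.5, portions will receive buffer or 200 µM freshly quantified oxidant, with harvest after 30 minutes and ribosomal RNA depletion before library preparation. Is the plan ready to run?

Model answer: Replication is sound, given four independently started cultures.

The weakness is that an expensive measurement relies on a physiological state inferred from the amount of stressor added. The same amount can halt cells in one environment and leave them growing in another, and inspecting the components is no dependable guide to which. In this case the libraries would come from growing cells. Their transcripts might still respond, but would be misdescribed as the profile of inhibited growth.

The plan needs changing. Despite its low reduced-thiol content, supplemented RPMI lets COL grow almost unchecked at 250 µM HOSCN, whereas in LB 135–250 µM imposes a reversible delay of 60–120 minutes. The cause has not been identified.

The student should move to LB, titrate from 0 to 250 µM over four-hour growth curves, and expect about 175 µM to suit the 30-minute harvest. Before sequencing those LB samples, the student should confirm that viable counts have held and that the HOSCN reductase gene *merA* is induced, roughly 30-fold by Northern blot.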